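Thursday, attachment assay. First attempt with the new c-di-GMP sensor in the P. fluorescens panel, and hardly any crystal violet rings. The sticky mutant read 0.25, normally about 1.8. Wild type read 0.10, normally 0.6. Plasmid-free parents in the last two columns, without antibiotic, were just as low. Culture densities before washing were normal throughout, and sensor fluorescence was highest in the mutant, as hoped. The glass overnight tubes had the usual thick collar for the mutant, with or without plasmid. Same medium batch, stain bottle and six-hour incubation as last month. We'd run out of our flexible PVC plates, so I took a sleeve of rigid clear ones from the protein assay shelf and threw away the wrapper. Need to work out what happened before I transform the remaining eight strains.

The plates are my best bet. The plasmid-free parents failed too, while growth and the collars on glass were normal, so the sensor looks innocent. The rigid plates are probably polystyrene, which can give different attachment from PVC, and coming from the protein shelf they may well have a non-binding coating.

1. I'll identify them from the remaining sleeves or order records, and borrow or reorder our usual PVC.

2. I'll split the same cultures between PVC, the mystery plate and tissue-culture-treated polystyrene, using wild type and mutant, with and without sensor, plus medium blanks. If PVC gives about 0.6 and 1.8 at six hours while the mystery plate stays low, that settles it.

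3. If I can't get PVC quickly, small glass tubes will do, since the mutant still sticks to those. Any permanent change of surface will need new baselines.

4. If PVC fails too, I'll look for rings before solubilizing. Missing rings would send me to gentler washing, and good rings with low readings to fresh solvent and the reader wavelength.

I can start overnights of the remaining eight strains meanwhile, and transform once the sensor strains match their parents on a surface that works. The plate's catalogue number goes in the protocol this time.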